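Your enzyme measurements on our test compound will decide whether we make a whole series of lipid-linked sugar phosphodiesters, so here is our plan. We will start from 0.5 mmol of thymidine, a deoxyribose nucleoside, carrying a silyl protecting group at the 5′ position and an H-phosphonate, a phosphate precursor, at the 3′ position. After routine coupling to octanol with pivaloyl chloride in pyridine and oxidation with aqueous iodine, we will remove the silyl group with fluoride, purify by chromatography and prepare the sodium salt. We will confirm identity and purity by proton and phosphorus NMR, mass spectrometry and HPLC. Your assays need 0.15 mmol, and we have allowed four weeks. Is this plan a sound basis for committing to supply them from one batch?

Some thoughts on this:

Delivering 0.15 mmol from 0.5 mmol requires a 30 percent overall yield. If I allow 75 percent for coupling and oxidation together, 85 percent for desilylation and 75 percent for purification and salt exchange, I get about 48 percent, or 0.24 mmol. At roughly 456 g/mol, that is about 110 mg against a requirement of 68 mg, with analysis consuming only a few milligrams.

The most delicate species is the H-phosphonate diester, which can hydrolyze in wet pyridine or react further with excess pivaloyl chloride. However, octanol is an unhindered primary alcohol that couples within minutes, and iodine oxidation normally outruns hydrolysis comfortably. There is only one coupling, so a loss of several percent is paid once and does not compound as it would in an oligonucleotide.

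Next I wonder whether the product survives fluoride and handling. Sugar phosphodiesters can cleave quickly when a neighboring hydroxyl attacks phosphorus through a five-membered ring, but thymidine has no 2′ hydroxyl. Deprotection does expose the 5′ hydroxyl, yet its attack would require forming a strained, trans-fused six-membered ring at an anionic phosphorus while expelling a poor leaving group. That should be negligible under these conditions. The thymine glycosidic bond is also robust to these reagents.

Isolation could cost more material, since a charged head and an octyl tail make a mild surfactant. Still, eight carbons is short enough for manageable solubility and long enough for useful reversed-phase retention, and thymine makes fractions easy to follow by UV. Salt exchange might leave some alkylammonium counterion, if one is used, but proton NMR would show it plainly. Even repeating the purification at 80 percent recovery would leave about 0.19 mmol. The reactions take days, so four weeks accommodates that.

Yes, I think this is a sound basis for committing to one batch, and I am quite confident about both quantity and timing. Please go ahead as planned.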